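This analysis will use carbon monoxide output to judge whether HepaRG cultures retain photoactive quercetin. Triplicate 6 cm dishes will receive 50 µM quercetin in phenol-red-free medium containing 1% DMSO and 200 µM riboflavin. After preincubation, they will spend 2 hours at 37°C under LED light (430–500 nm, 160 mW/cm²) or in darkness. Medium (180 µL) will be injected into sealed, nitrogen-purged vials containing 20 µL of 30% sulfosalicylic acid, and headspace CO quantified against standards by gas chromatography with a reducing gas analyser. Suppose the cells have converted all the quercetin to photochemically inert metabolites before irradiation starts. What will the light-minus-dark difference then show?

The light-minus-dark difference reports quercetin only if nothing else in the dish releases CO on illumination. Dark dishes account for ordinary haem oxygenase activity, but they cannot account for photochemistry in the cells or medium.

That background is unlikely to be negligible here. Two hours at 160 mW/cm² delivers about 1,150 J/cm², in a band that riboflavin absorbs strongly. At 200 µM, roughly a hundred or more times its level in ordinary media, riboflavin will generate abundant singlet oxygen and radicals. These oxidise aromatic amino acids, lipids and haem, and such oxidation can release CO. The available material far exceeds the 50 µM quercetin, so even a small yield could rival the intended signal. Some CO will escape from unsealed dishes, but that loss affects both sources, and the analyser is sensitive to traces.

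We will therefore add light and dark dishes containing cells, riboflavin and DMSO without quercetin, together with cell-free equivalents, and monitor temperature. Quercetin added just before irradiation will show whether its signal is detectable above this background. Only an excess over the quercetin-free light response will count as evidence of retained photoactive flavonol, with HPLC used to confirm what remains.

If all the quercetin has become inert, the difference will most likely still be positive, by an amount that must be measured. It will show background photochemical CO production, and would falsely suggest that photoactive quercetin had been retained.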